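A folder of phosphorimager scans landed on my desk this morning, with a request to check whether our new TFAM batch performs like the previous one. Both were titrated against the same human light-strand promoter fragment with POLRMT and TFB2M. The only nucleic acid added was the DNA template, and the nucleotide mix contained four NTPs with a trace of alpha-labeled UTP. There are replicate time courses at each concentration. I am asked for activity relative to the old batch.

Body-labeled RNA gives a signal proportional to the number of transcripts times the number of labeled residues in each. One end label per chain removes that dependence on composition, but my lanes all contain the same transcript made from the same mix, so the factor cancels anyway.

Had these reactions been primed, I would check for the 5′-phosphorylated +1 to +3 trimer, since the dinucleotide slips or dead-ends at this promoter and the +2 to +4 trimer is inefficient. But no RNA was added. The polymerase started from NTPs, leaving no primer choice to correct.

I will therefore compare bands in the normal way. I will verify the run-off size, exclude saturated exposures, subtract local background and fit the linear part of each time course. At each TFAM concentration, I will divide the new batch's slope by the old batch's slope, using samples exposed together. I will show the whole titration with replicate variation, because too much TFAM inhibits and a single concentration could mislead me.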